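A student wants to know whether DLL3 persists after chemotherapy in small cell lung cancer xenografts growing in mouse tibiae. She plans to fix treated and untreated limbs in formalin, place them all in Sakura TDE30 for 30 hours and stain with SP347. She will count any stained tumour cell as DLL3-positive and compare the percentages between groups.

Question 1. What should she change?

She should decalcify in Kristensen solution (1:1 8 N formic acid and 1 N sodium formate), where cell blocks lose no detectable staining across 24–48 hours. She should also fix known negative and low-positive tumours in formalin for 24 hours, split them, and decalcify one half of each for her longest allowed time. All halves get SP347 and a negative reagent control.

Question 2. Why would her original counts go wrong?

Prolonged TDE30 weakens true staining in cell blocks, so persisting DLL3 could be missed. It can also make negative cells stain at the membrane, which could mimic persistence, although only A549 cells support this, and only descriptively. The reagent's pH of 0.1 is one guess at the cause. Detection background or a quirk of trypsinised A549 cells could also explain the false staining. Tibiae are not yet known to respond the same way, hence the controls.

Question 3. When can she compare the groups?

She can proceed if decalcification changes neither control. If the negative acquires staining or the low-positive weakens, she should hold membranous-only, weak and negative results and obtain better-preserved tumour.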